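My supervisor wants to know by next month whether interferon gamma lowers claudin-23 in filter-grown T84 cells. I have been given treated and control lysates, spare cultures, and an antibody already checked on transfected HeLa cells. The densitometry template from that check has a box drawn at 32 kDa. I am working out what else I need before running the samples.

I cannot reuse that box on trust. In T84 cells, native claudin-23 may sit near 130 kDa, probably as an oligomer that resists SDS, so I could end up measuring empty membrane. I will image uncut lanes from about 15 to 250 kDa and include two independent CLDN23 knockdowns with an equally mature non-silencing control. My boxes will go around whatever both knockdowns reduce. Support for the high position is slim, which makes those lanes my real guide. Only then will I compare the cytokine samples.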